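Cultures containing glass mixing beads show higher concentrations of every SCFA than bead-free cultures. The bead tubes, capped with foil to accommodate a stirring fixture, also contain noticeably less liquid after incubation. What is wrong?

The bead cultures are almost certainly losing water through the foil, which concentrates everything left behind. At ordinary culture pH, SCFAs are mostly ionised and stay in the liquid, so they all rise together. Losing 20% of the volume raises concentrations by 25% with no extra production.

To check, multiply each concentration by that tube's final liquid volume and compare the total amounts, allowing for samples withdrawn. Use weights if you have them, because beads displace liquid and trap some between them. The result should fit one of these patterns:

- If the amounts match and the acid proportions are unchanged, evaporation explains the difference.
- If the bead tubes still contain more, mixing may really be helping, particularly with an insoluble substrate. Check also whether the stirrer warms them, which would speed up both fermentation and evaporation. In gut communities, the beads themselves may modestly raise SCFA, finer ones more so, perhaps by offering attachment sites. This doesn't hold everywhere, so check it by comparing fine, coarse and no beads in sealed, unstirred tubes with the same soluble carbon source. Wash the beads and check pH, since glass can leach alkali.
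- If the amounts are lower or the proportions have shifted, suspect oxygen, since foil won't keep a culture anaerobic outside a cabinet. Some acid may also have escaped if the pH fell to around 5 or below.

The fix is to give every tube the same gas-tight closure. I'd drop the fixture, use butyl stoppers with crimps or screw caps, and let an orbital shaker move the beads, with the tubes tilted at about 100 to 150 rpm. If you need true stirring, put a magnetic bar inside a sealed bottle. Leave ample headspace and vent fermentation gas with a needle. If the fixture is essential, pass it through a sealed port and fit the same assembly to the controls.

Next time, run tubes with and without beads in triplicate, and weigh each before and after incubation, aiming for under about 2% liquid loss. Include an uninoculated bead tube containing a known SCFA mix, whose concentration should stay constant.

You can report the current results as approximate volume-corrected amounts, but repeat the comparison before crediting the beads with any effect, because the closures differed too.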